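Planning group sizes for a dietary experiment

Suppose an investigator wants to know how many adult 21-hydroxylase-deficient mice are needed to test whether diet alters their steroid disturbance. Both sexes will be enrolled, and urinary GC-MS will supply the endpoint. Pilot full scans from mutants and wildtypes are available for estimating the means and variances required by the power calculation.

Mice hydroxylate surplus progesterone more extensively than human pathways suggest. Base the calculation on the resulting marker for both sexes, tetrahydroprogesterone with three added hydroxyls, provisionally assigned to positions 6, 11 and 16. Find the mutant-enriched pilot peak, whose calculated methyloxime-trimethylsilyl mass is 683, check its spectrum and retention index, and estimate variance separately by sex. Tetrahydrocorticosterone separates only female genotypes. It is undetectable in males, including wildtypes, so larger groups cannot rescue it. The hydroxylated marker's responsiveness to intervention remains unproven, so measure plasma progesterone alongside it.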